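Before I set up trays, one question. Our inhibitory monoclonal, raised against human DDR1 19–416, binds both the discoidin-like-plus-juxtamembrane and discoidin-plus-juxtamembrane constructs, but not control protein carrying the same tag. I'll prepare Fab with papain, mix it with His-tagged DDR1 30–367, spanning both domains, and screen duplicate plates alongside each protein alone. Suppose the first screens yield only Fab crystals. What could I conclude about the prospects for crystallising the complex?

You could conclude very little about crystallising the real complex, because these drops probably won't contain one. I'd change the construct before setting up trays.

Ordinarily, Fab-only crystals in a first screen would just mean that free Fab crystallised more readily. But does your trimmed protein still have the epitope? The antibody binds one construct lacking the discoidin domain and another lacking the discoidin-like domain. What they share is the juxtamembrane region and the tag, and your control rules out the tag. It could conceivably recognise a similar surface on both domains, or a short boundary sequence retained in both constructs, but the simplest reading is that it binds within roughly residues 368–416. That is exactly the stretch missing from 30–367.

So I'd expect a mixture of free Fab and free DDR1, with the Fab crystals probably resembling those in your Fab-alone plates. More screening wouldn't fix that.

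First, run Fab with 30–367 on analytical size exclusion, using 19–416 as the positive control, or compare their binding by ELISA. If only the longer protein binds, map the epitope with overlapping juxtamembrane peptides. That region is likely to be flexible, so Fab plus a short epitope peptide is probably your best route to crystals. If you need the folded domains too, extend the construct just past the epitope and purify the complex before screening.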